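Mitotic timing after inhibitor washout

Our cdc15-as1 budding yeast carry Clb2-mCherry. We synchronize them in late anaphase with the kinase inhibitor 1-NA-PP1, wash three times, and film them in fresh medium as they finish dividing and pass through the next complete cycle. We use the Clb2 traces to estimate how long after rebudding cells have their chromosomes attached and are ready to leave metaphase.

1. Use Clb2 decline as the normal marker of checkpoint passage. That reading fails after a long exposure to microtubule poisons, when APC/C often fires before kinetochores are recaptured. This inhibitor blocks Cdc15 after chromosomes have separated, and the next spindle assembles undisturbed, so Mad2 imaging is unnecessary.
2. Skip the fluorescence drop immediately after washing, because it represents Clb2 left over from the previous mitosis.
3. Start each clock when the new bud appears, since cells leave the block at different speeds.
4. Take the mean signal above background across the mother and its new bud, so that nuclear movement does not look like degradation. Exclude the previous daughter, which may remain stuck to the mother.
5. Smooth lightly and stop the clock where the new Clb2 peak gives way to a steady fall. Requiring several declining frames keeps noise from triggering the call.
6. Summarize the intervals by their median and spread, and state how many cells never reached the endpoint, because omitting them would make the population look faster.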